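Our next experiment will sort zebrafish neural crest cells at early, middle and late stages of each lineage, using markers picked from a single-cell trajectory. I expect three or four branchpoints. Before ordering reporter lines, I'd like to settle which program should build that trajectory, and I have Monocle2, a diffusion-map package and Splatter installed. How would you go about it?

Most people would simulate default Splatter trees and take the top scorer. But those trees often embed with branches almost touching earlier segments, for reasons still unsettled. The more such short-circuits, the poorer Monocle2's pseudotime, whereas diffusion maps stay accurate. That lead can disappear on sparsely sampled PROSSTT trees, so your stage markers could rest on the choice of simulator.

Install PROSSTT too, and give both simulators identical fork counts and cells per branch. Compare ordering and branch accuracy fork count by fork count. Pick your markers with a program that stays ahead on both.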